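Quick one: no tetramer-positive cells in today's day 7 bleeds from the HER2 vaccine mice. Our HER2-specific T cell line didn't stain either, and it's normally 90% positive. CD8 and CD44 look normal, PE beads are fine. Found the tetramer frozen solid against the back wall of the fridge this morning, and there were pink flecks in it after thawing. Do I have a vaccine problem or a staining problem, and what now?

You have a staining problem, almost certainly from the frozen tetramer. Freezing damages PE conjugates, and the pink flecks are probably aggregated reagent. With your positive line also blank, today's result says nothing about the vaccine.

1. Borrow or order fresh tetramer and validate it on the line before using more blood. You can spin the old vial hard for five minutes and test the supernatant, but I wouldn't trust it for frequencies.
2. Keep any unstained blood cells cold in medium if replacement is possible by tomorrow. Otherwise, freeze them or run intracellular IFN-gamma staining after five to six hours with HER2 peptide and brefeldin A, including the line as a control.
3. Rebleed once you have working reagent, within your blood volume limits. Responses are usually still detectable at days 10 to 14, though you should sample controls alongside and record the changed timing.

If fresh tetramer also fails on the line, check the allele and peptide, then try staining before adding anti-CD8, since some clones interfere. Store the new vial in a dark box away from the back wall, and check the other PE and APC reagents from that shelf.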